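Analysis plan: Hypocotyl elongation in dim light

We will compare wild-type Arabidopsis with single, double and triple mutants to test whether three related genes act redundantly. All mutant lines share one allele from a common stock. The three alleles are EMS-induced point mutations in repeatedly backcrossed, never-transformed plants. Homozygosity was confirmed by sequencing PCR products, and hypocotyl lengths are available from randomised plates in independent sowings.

Relatives sharing a T-DNA insertion need individual structural checks, because a PCR-homozygous stock can pass on different large rearrangements beside it. Here the shared allele is a base substitution and no T-DNA was ever integrated, so that concern does not apply and the existing genotyping is appropriate.

We will fit hypocotyl length with genotype as a fixed effect and sowing and plate as random effects. We will compare each mutant with wild type and with the next lower-order mutant, adjust for multiple comparisons, and report differences with confidence intervals.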